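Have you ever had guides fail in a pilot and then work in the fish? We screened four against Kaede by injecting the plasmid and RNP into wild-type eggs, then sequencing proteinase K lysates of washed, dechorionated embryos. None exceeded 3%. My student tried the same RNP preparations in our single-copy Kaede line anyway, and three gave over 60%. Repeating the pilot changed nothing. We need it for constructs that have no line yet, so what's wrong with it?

The likeliest fault is that your pilot mostly sequences cytoplasmic plasmid, while cutting and repair happen mainly in nuclei. Your transgenic has one target, in the nucleus of every cell. By contrast, an injection delivers millions of copies, and washing can't remove those left in yolk or cytoplasm. The result in the line clears your guides and RNP.

There are three possibilities, in the order I'd pursue them:

- Cytoplasmic plasmid is swamping the edited copies, so isolate nuclei. At 24 hours, homogenize 20 washed, dechorionated embryos in 20 µl of ice-cold buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6) and spin at 10,000 × g, saving the supernatant. Resuspend in 200 µl of buffer, underlay with 200 µl of 1 M sucrose in PBS and spin at 5,000 × g, then repeat this cushion. All spins are 8 minutes at 4°C. Digest the pellet with proteinase K as usual. The gain is uncertain, so compare editing in pellet and supernatant. DpnI digestion of purified DNA is another option, removing unreplicated input if the amplicon has a site. Check digestion with plasmid spiked into uninjected lysate.
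- The RNP is limiting, as plasmid targets can need about twice the genomic dose. Inject 10 pg of plasmid into the cell, then about 3 fmol of RNP into the yolk, separately so it can't cut in the needle. A series of 1, 5 and 25 pg will test the plasmid load.
- Cut plasmid is being lost or rearranged, so it drops out of the amplicon. Compare qPCR across the target with a distant backbone amplicon, with and without RNP. Less target relative to backbone suggests unrepaired cuts or large deletions, while a fall in both suggests degradation. Either way, indel percentage understates cutting, and you may need an integrated target.

If nuclei aren't enough, I'd use a Tol2 backbone, injecting 5 to 10 pg with about 25 pg of transposase mRNA. Deliver the RNP separately, collect at five days, and treat with DpnI. With either method, expect lower percentages than in a stable line.

Your four Kaede guides make an ideal calibration set, so trust the revised pilot only once it separates the three good ones from the fourth. Failing that, use an in vitro cleavage assay to discard dead guides, though it ranks the rest poorly, and take three or four forward per construct.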